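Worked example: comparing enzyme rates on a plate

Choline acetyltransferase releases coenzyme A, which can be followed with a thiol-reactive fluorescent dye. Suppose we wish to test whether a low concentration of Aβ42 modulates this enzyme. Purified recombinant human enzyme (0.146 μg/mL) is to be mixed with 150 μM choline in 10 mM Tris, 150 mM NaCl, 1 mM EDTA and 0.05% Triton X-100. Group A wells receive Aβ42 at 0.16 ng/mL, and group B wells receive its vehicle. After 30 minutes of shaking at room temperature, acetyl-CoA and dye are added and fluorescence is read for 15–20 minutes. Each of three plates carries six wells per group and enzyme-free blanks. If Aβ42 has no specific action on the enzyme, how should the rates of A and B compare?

Let's follow an enzyme molecule into the well. At 0.146 μg/mL, it belongs to a population of roughly 2 nM, and for 30 minutes it is shaken past plastic and an air surface where it could stick or unfold. We might wonder whether Aβ42 protects it simply by being extra protein, making group A look activated.

So we count what the enzyme meets. Aβ42 at 0.16 ng/mL is about 35 pM, or one peptide for roughly 60 enzyme molecules, and it adds only about 0.1% to the protein mass. Triton is present at about 500 μg/mL, some three million times the peptide's mass, and already covers those surfaces in both groups. A carrier would have to compete meaningfully for the surfaces or contact much of the enzyme, and this trace of peptide can do neither.

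Next, acetyl-CoA and dye arrive. Our enzyme begins releasing coenzyme A, while the dye may gradually modify its cysteines and slow it down. Any such loss, like any loss during the wait, is shared by A and B. Aβ42 has no cysteine to react with the dye, so it adds no signal of its own.

With no specific action, we should find the same blank-corrected initial rates in A and B, giving a ratio near 1 within ordinary well-to-well scatter. A generic carrier effect would not be a credible explanation for a reproducible difference at this dose.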